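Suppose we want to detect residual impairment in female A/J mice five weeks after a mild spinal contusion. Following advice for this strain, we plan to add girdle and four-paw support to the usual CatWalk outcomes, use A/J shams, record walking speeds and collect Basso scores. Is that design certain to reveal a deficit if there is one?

Start with what the walkway records: where each paw lands and when it is down. Landing order gives regularity index, and the spacing between hind and fore prints gives print position.

An injury's measured effect is the injured mean minus the sham mean. If shams already step abnormally, that difference may be small despite real damage. This probably explains why print position misses mild contusion in A/J males at eight weeks, and possibly why regularity does.

The same recording also gives support:

Support (%) = 100 × time on a given paw combination ÷ total time analysed.

Girdle support counts both forepaws alone or both hindpaws alone, while four-paw support counts all four together. Both detect the injury in those males. Because contact times depend on pace, fit each measure against group, then against group plus speed, and see whether the difference remains.

Nothing in this reasoning guarantees sensitivity in females at five weeks. Run the design as planned, confirm whether the support measures separate injured females from their shams, and withhold any claim of recovery while Basso scores remain below normal.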